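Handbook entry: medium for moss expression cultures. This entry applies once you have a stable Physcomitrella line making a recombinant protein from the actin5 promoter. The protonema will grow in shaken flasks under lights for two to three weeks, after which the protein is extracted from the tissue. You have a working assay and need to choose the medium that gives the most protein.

The usual approach adds 1% glucose or sucrose for growth, but either can eliminate most of the product by harvest.

1. Use sugar-free Knop medium, because glucose brings no compensating biomass.
2. Test 10 µM 1-naphthaleneacetic acid against untreated flasks, because this auxin can raise production severalfold.
3. Assay protein through harvest day, because losses can emerge late and appearance misleads. Sugar and auxin both induce caulonema, with opposite effects on product.

The sugar evidence covers only one line and protein, so check any exception against sugar-free controls.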